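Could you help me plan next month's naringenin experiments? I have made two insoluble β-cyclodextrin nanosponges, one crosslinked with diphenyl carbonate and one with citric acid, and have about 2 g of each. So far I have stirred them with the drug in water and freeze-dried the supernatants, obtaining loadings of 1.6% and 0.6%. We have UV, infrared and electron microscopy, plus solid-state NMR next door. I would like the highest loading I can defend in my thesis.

The customary water route is chosen to maximise the hydrophobic driving force, but it leaves nearly all your naringenin undissolved and unable to reach the polymer's interior. Its work-up also loses every loaded particle that sediments. Getting the drug into solution seems to count for more than strong cavity binding, so I would switch to ethanol and harvest the solid. A gain near tenfold is possible, although it is not established across drugs and the mechanism is only inferred.

**Check compatibility first.** Make sure naringenin gives a clear solution at 10 mg/mL in absolute ethanol. Put a few milligrams of each sponge in the solvent, and proceed only if it neither dissolves nor becomes tacky. The carbonate is your likelier candidate.

**Load six vials.** Pair each polymer with absolute ethanol, 50% ethanol and water. Use 150 mg of sponge, 300 mg of drug and 30 mL of liquid per vial. Stir for 48 hours at room temperature, protected from light.

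**Recover them all alike.** Filter out the solids and dry them for about three days at 25 °C. Expect some 90% of the drug to pass through with the ethanol. Your earlier numbers came from a different fraction, so they cannot isolate the solvent effect.

**Measure the content.** Give 20 mg of each product an hour's sonication in 10 mL of ethyl acetate, stir overnight and quantify by UV. Use 100 × drug mass / carrier mass, and define it in the thesis.

**Show that the drug is inside.** Extraction also counts surface deposits and undissolved crystals caught on the filter, so watch the water vials especially. Against a composition-matched physical mixture, seek an absence of crystals under the electron microscope, displaced or hidden infrared bands, broadened drug resonances and burst-free release.

Take forward the combination with the highest loading that passes those checks.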